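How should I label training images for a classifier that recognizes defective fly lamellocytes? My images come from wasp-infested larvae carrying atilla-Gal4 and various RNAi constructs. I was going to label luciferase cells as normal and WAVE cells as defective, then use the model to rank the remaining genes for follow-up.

Regenerate the images before training. WAVE or Arp2/3 knockdown leaves lamellocytes normally shaped, so your classes would look alike. Build the defective class from stellate frl, Rac2 or Cdc42 knockdowns.

Drive all the hairpins with Tep4-Gal4. Though familiar as a progenitor driver, it is stronger in lamellocytes than atilla-Gal4 and starts sooner, so your present images may hide real hits. That comparison rests on reporter brightness, so before dismissing a gene, stain to confirm that its protein disappears from lamellocytes while persisting in nearby plasmatocytes.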